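Why would a correct sequence receive the worst possible score? Programs that grade assembled transcripts distribute sequencing reads among them as evidence. When a longer sequence contains a shorter one, it can collect all their reads, leaving the shorter one accurate but apparently unsupported.

Company can also hinder the transporter OCT1, which moves drugs across cell membranes. A second drug placed outside is expected to hasten export of the first, yet can slow it, possibly by entering and occupying the inner site. The mechanisms differ, but both suggest that a low result can reflect a rival's claim on something finite.

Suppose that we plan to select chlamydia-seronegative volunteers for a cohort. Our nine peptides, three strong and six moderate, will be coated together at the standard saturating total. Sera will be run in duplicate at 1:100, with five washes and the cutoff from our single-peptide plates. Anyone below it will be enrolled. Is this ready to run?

The plan trusts low readings from components with a common supply, although sharing itself can lower readings. Coating sites are divided as the reads were, so antibody-positive volunteers could be enrolled as negative.

Validate it first. A pool typically falls short of the serum's strongest single-peptide signal even in antigen excess, probably because two-armed binding becomes rarer. Moderate peptides lose the most sensitivity. Results with small pools are inconsistent across labs, so check every version.

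1. Prepare the nine-peptide pool and a pool of the three strong peptides at the same total.
2. Run both beside separate wells on the same sera, including weak reactors, subtracting each serum's no-peptide background.
3. Set each pool's own cutoff from negative sera.
4. Count missed positives at matched specificity, and screen in separate wells if both pools miss too many.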